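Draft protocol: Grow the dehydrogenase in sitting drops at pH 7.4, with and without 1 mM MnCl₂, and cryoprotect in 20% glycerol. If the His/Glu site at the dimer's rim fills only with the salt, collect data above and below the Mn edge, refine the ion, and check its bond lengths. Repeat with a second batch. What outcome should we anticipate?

Comments: Every check here asks whether the expected answer fits, and none looks for an alternative. Such checks can all pass when a weakly binding additive shares its site, probably because a trace contaminant binds more firmly.

At this site that contaminant could be zinc from the protein or reagents. Anticipate an apparent success even if it takes half the places: a roughly threefold Mn jump, plausible geometry and agreement between batches. You would then record too much manganese.

Dependence on MnCl₂ is compatible with a mixed site, even a predominantly zinc one, so the other edges need measuring too:

1. Record emission spectra at about 12 keV for both growth conditions.
2. Scan the edges of manganese, zinc and any other metal detected.
3. On one crystal, collect low-dose data flanking each edge, including 6.50/6.60 and 9.60/9.70 keV.
4. Using common phases and resolution, divide each site peak by the mean sulfur peak. Multiply by sulfur's f″, 0.8 for the Mn pair and 0.4 for the Zn pair.
5. Report a mixed site if both pairs show jumps.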